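Glance at release curves for vaginal rings in a strong solvent, and you might conclude that the most heavily loaded ring gives the largest dose. For a poorly soluble drug, you could be badly wrong. In the body, delivery reaches a ceiling, probably because drug already released saturates the scant fluid nearby.

Here's another. Tagged protein steadily slips off a nickel biosensor in a tube of mildly acidic buffer. Move the sensor into a few microlitres and the loss all but ceases, probably because the protein stays close enough to bind again. Both outcomes seem to turn on whether released material gets away.

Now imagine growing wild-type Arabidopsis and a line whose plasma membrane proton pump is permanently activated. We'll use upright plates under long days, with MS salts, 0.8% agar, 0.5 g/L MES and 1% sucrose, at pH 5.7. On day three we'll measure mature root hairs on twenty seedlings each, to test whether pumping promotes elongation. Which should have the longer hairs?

Like the ring and the sensor, the root unloads into a small, poorly exchanged space. Its cargo is protons, and only about 2.5 mM buffer is there to receive them, so the mutant's surroundings turn more acidic. Our analogies can't tell us how a hair responds. That takes a botanical fact: low external pH shortens hairs. Expect the mutant's to set off faster but quit sooner, ending up shorter. You'd be tempted to announce that the pump inhibits elongation.

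Yet raise the MES to 10 mM and the mutant's hairs are longer than wild type's. The standard buffer is too weak to stop these roots from stunting their own hairs. So make a second set of plates with 1.95 grams of anhydrous MES per litre, also at pH 5.7. Grow both genotypes on both media, image them at the same age, and report the difference on each.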